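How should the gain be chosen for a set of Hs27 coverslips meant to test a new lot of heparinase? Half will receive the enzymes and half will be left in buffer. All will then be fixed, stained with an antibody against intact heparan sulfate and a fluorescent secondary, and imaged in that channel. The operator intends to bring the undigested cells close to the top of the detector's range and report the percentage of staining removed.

Start with how a pixel gets its value. Within the detector's linear range, the reading is I = B + gN, where B is background, N is the amount of bound label and g reflects the imaging settings. The detector cannot report more than its ceiling, M. A fair comparison therefore requires B + gN to stay below M in every sample, which means choosing g on the sample with the largest N.

Which sample that is depends on what carries the label. If it were vesicles from uninfected Hs27 cultures, bound to these cells at 4°C, digestion would raise N about 2- to 2.5-fold, even though heparin partly blocks their binding. A gain chosen on undigested cells could then clip the result. That response isn't uniform across labs, so a vesicle assay calls for its own mock-versus-enzyme check, with range to spare in both directions.

Here the label reports an antibody against intact heparan sulfate. Digestion removes its target. If a fraction f of that target survives, the treated cells read about B + gfN, with f between zero and one. Any gain that keeps undigested cells below M also keeps digested cells below it, and the procedure follows directly.

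1. Expose the test coverslips to heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 milliunits/mL for one hour at 37°C, with controls in buffer.
2. Wash, fix and stain them together, including a coverslip without primary antibody to estimate B.
3. Adjust the gain on the undigested cells until they are bright but unsaturated.
4. Image every coverslip at that setting and measure mean intensity over the cells.
5. Calculate f = (treated − B)/(control − B). The percentage of staining removed is 100 × (1 − f).

The operator has picked the correct reference, so set the gain on the undigested coverslips and proceed.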